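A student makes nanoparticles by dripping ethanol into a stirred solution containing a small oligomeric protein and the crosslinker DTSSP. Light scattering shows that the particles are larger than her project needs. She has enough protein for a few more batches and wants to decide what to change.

**Should she add more DTSSP to stop growth sooner?**

No. When DTSSP is present during desolvation, raising its amount can increase the diameter.

**Why might a fixative make particles grow?**

Ethanol crowds the proteins, and DTSSP probably makes passing contacts between clusters permanent. This explanation is untested.

**What should she do for the smallest particles?**

She should add ethanol without crosslinker, pellet the particles, sonicate them into amine-free aqueous buffer, and only then add DTSSP. Evidence is limited to one protein, so she should size the new batch beside her original.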